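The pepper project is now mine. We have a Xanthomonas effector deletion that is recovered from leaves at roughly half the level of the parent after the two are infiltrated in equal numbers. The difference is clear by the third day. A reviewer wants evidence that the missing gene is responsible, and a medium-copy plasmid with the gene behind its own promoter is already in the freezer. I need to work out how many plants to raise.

Most people would repeat the third-day harvest with the plasmid strain added, hoping to finish before the plasmid is lost. But a negative result then would settle little. With Pseudomonas in bean, even native-promoter rescue can be missing at day 4, incomplete at day 7 and apparently full by day 14. That knowledge is limited and may not transfer to pepper, so I need my own time course.

I'll chart the parent's growth, then raise enough plants for harvests during multiplication, as numbers level off, and late in the symptomatic plateau. I'll declare the last one primary in advance. The deletion and plasmid strains will each face the parent at 1:1, in three experiments with at least three replicates per harvest.

I'll divide each recovered test-to-parent ratio by its input ratio and analyze the logs with confidence intervals. Rescue means beating the deletion strain on the same day, while that strain remains impaired. If its defect proves transient, I must test before it fades. Plating with and without selection will measure plasmid loss, and an empty vector will control for carriage.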